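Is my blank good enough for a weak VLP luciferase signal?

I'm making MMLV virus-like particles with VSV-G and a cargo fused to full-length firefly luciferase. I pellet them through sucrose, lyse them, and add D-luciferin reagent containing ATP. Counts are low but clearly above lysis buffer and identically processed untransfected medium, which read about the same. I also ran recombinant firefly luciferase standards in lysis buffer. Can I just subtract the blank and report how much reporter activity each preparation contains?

Yes, you can. Blanks like yours fall short in the lytic HiBiT assay, where MMLV/VSV-G particles with no tag can give signal with the LgBiT detection reagent. Weak complementation by particle proteins is a suggested explanation, though it is unproven. In that assay, a faint reading has to be judged against untagged particles at equal capsid input.

You are measuring intact firefly luciferase with D-luciferin. There is no LgBiT in your wells to complement, and Gag-Pol and VSV-G have no firefly luciferase activity, so that problem gives you no reason to make extra preparations.

Subtract the processed medium blank from your samples and the buffer blank from your standards. Check that each sample exceeds its blank by at least three blank standard deviations and falls within the linear part of the curve. Then interpolate and correct for dilution. Keep bright standards away from faint wells to limit crosstalk.

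Report the result as active luciferase equivalents, because fusion can change the enzyme's activity. If you later want to claim that the cargo is inside the particles, add protease protection or fractionation.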